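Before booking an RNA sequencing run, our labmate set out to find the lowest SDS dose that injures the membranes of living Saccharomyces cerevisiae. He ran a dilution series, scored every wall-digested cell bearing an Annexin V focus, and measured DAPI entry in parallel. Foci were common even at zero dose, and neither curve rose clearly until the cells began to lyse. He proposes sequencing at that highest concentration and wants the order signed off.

Hold the order, because both curves could conceal a gentler effective dose. Normal bud scars can bind Annexin V, masking added wounds. Redo the series with a Calcofluor white counterstain and score only cells with foci away from chitin rings, including foci on the chitin spots that wounds acquire. Support for scar binding is slim, so confirm it at zero dose. Rapid repair also seems to keep most wounded cells DAPI-negative, so test every dose, including zero, with and without 20 mM EGTA. Sequence at the lowest nonlytic dose where both revised readouts rise.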